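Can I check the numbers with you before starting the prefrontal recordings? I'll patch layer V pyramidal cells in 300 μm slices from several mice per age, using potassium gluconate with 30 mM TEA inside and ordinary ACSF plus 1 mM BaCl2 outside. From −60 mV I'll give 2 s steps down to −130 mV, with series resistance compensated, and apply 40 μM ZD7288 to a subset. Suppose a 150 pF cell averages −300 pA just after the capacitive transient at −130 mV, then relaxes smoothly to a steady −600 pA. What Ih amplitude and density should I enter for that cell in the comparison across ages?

Ih activates slowly, so it is measured as the steady current minus the current just after the capacitive transient. If that difference proved wrong despite good compensation and convincing ZD7288 block, the cause would have to be something that develops during the step or changes how much Ih the pipette sees.

Unblocked sodium channels and synapses are one candidate. However, sodium channels are essentially closed between −60 and −130 mV, and any rebound firing follows the measurement. Spontaneous synaptic events are typically tens of picoamps lasting milliseconds to tens of milliseconds, so they could hardly build a smooth, sustained 300 pA relaxation in an average.

Barium could also be lost unnoticed if the ACSF contains magnesium sulfate, because barium sulfate precipitates, so the recipe should use magnesium chloride. Even then, unblocked inward rectifier current would appear mostly in the initial value and be subtracted. The initial 300 pA over a 70 mV step implies roughly 4 nS, or 230 MΩ, assuming little holding current, which gives no sign of a large residual conductance.

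The limitation least visible to the controls is dendritic clamp. Much of the Ih in these cells lies in the apical dendrite, which will not fully reach the command voltage, and ZD7288 would confirm the current's identity without revealing that shortfall. Potassium channel block reduces the error, and the result remains the standard somatic measure. It should not be read as local channel density, and reporting capacitance alongside it will show whether cell growth contributes to an age difference.

The entry for this cell is −600 − (−300) = −300 pA of Ih at −130 mV, and −300 pA divided by 150 pF gives a density of −2.0 pA/pF. The same measurement windows should be used at every age.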